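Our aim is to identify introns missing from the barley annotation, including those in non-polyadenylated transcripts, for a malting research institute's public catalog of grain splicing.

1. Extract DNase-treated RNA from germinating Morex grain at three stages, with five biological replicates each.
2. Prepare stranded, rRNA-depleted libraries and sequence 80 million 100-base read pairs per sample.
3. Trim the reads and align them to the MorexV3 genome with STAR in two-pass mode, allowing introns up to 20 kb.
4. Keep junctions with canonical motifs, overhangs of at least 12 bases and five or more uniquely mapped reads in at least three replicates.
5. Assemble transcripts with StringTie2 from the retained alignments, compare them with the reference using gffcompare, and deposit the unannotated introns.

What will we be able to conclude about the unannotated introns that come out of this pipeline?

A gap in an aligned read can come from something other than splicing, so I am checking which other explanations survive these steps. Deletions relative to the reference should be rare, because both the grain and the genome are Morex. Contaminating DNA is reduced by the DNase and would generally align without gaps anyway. Barley's repeats are harder to exclude, because the filters catch sporadic errors and a repeat could produce the same error every time. Suppose an unspliced read differs slightly from its source, through editing or a miscalled base, and a nearby copy matches that end better. STAR can join the copies across an invented intron. With a convenient GT and AG, that junction could pass the overhang, uniqueness and replicate requirements together. Your rRNA-depleted libraries should contain plenty of intronic and transposon RNA to supply such reads.

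You therefore cannot yet conclude that all these introns are real, and higher thresholds would not settle it. I would add a screen between alignment and assembly, using a tool such as EASTR, that compares the sequence around each donor with that around its acceptor and counts genomic copies of similar flanks. Remove the alignments for junctions that repeat similarity explains, while retaining those that simply overlap a repeat. Assemble from what remains, report the fraction flagged, and describe the deposited introns as candidates that passed this test.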